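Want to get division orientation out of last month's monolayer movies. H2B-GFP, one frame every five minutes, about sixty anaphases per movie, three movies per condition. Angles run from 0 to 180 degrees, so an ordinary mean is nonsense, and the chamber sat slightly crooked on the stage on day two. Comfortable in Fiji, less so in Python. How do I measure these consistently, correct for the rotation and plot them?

With sixty anaphases per movie, I'd measure by hand in Fiji and finish in a spreadsheet.

- Draw a line between the centres of the two chromosome masses in the first frame where they are clearly separate, and press T. Save the ROIs, then Measure to get the angles. Blind the filenames first.
- In every movie, measure a chamber edge or other feature along your reference axis. Without one, day two needs a recorded offset, or it can only contribute alignment strength. Don't estimate the offset from the divisions themselves.
- Correct with =MOD(angle-reference,180), which also handles Fiji's negative angles. There's no need to rotate the images.
- Fold each corrected angle a with =MIN(a,180-a). Now 0 is parallel, 90 is perpendicular, and an ordinary mean works, with random orientations averaging 45.

Plot the folded angles in 15-degree bins as percentages, or as one cumulative curve per movie, where random gives a diagonal. Beside that, show each movie's mean as a dot, and compare conditions using those three values, since divisions within a movie aren't independent.

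For a preferred axis, double the corrected, unfolded angles, convert to radians, and average their cosines (C) and sines (S). In Excel, =MOD(DEGREES(ATAN2(C,S))/2,180) gives the mean axis, and =SQRT(C^2+S^2) gives alignment strength from 0 to 1. Sixty random angles will give about 0.1 by chance.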